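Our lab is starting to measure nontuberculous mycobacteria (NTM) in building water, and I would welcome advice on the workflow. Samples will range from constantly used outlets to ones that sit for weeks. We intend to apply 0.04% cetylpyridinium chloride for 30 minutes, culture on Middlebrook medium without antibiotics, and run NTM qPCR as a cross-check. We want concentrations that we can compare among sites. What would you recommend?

Make colony identification part of the count. Your pretreatment can lose selectivity when the starting population is large. Clean outlets may give at least 75% true NTM, yet stagnant ones with the biggest totals may give less than 10%. Your cross-check can miss this, because NTM DNA often rises along with the competing bacteria.

Sample each outlet at first draw and after thorough flushing, adding disinfectant residual and heterotrophic plate counts. The latter are your better alarm. Be wary at several thousand CFU/mL, but evidence for a threshold is thin, so calibrate against your own isolates. For such water, plate multiple volumes and try an antibiotic medium too, verifying its recovery.

Take a random tenth or more of the colonies from each sample. Bead-beat the subcultures for MALDI-TOF against a mycobacterial library, including a positive control, and examine unknowns by acid-fast stain or sequencing.

Compare sites on presumptive CFU/L multiplied by that sample's proportion of analyzed isolates confirmed as NTM. Publish both counts and the denominator. A small adjusted value beside strong qPCR should be reported as compromised culture, without claiming that NTM are scarce.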